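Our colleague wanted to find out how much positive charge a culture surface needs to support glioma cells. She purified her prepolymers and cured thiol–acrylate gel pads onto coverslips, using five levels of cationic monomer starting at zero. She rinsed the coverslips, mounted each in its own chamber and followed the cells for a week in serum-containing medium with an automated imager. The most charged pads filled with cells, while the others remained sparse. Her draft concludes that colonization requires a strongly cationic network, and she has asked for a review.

The images describe these pads as prepared, but they do not establish a need for charge. Even with purified ingredients, a cured and rinsed gel can suppress colonization, probably by releasing unbound polymer or solvent. Strong charge can mask that suppression, creating a gap of around tenfold that may vanish once the finished gels are cleaned. I recommend the following repeat.

1. Prepare every formulation, including the neutral one, for three treatments: rinse only, rinse plus ethanol, and dialysis plus ethanol. Stagger curing so that all are seeded together.
2. Dialyze the designated pads for several days in a large excess of water, changed daily. This is the essential addition, and an overnight soak cannot be assumed to replace it.
3. Give both ethanol groups one hour in 70% ethanol. The undialyzed group shows whether disinfection itself helps, since ethanol may extract residues.
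4. Wash all pads three times in sterile PBS and equilibrate them in medium for one hour at 37°C.
5. Seed alongside tissue culture plastic. Count after a few hours to assess attachment, then record live density, spread area and circularity (4π × area/perimeter²) on days 3 and 7.
6. Divide cationic by neutral density within each treatment. Test the charge-by-purification interaction by two-way ANOVA, using biological replicates rather than image fields.

If the ratio approaches one because the neutral pads fill in, the draft's conclusion must change. Inspect the weakly charged pads closely, since cells may become numerous yet remain round. A scarcity of dead cells is no proof of clean pads, because unattached cells wash away.

The evidence for this effect is narrow, and neither the responsible substance nor the minimum dialysis time is known. Lengthen dialysis until neutral counts level off, then recheck stiffness and swelling in PBS, because ester crosslinks can hydrolyze.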